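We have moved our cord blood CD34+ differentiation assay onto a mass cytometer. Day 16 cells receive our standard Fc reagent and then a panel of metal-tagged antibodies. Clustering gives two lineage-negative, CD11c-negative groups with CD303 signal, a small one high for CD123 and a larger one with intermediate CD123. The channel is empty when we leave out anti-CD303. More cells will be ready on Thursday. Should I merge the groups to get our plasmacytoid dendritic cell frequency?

Keep them apart for now. Metal-tagged antibodies still have Fc regions, and CD123-intermediate cells can bind them despite routine blocking, probably through CD64. Omitting the antibody cannot expose that binding.

On Thursday, compare no block, your standard reagent, human IgG, TruStain FcX, and IgG plus FcX. Start with 2.5 µL of each in 50 µL total, titrating the IgG. After 15 minutes at room temperature, stain without washing. The evidence comes from fluorescence cytometry, so confirm that intermediate-cell CD303 collapses while CD123-high staining survives. If so, count only CD123-high cells retaining CD303.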